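Glass-fibre strips are meant to separate plasma from blood so that its proteins can be measured. I read that the plasma zone looks uniform, yet yields much more protein beside the red cells, for unknown reasons. Cut in a different place and the same blood gives a different answer. Position can hide inside any comparison of uneven material.

Now for my own job.

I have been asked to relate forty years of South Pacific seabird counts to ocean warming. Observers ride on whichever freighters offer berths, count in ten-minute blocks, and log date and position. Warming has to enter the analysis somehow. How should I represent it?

My sampling positions can also vary, and an uneven background could turn that into a trend. Each voyage is a cut, with the ocean as the strip. Drifting toward colder water would hide warming, while the reverse would exaggerate it. I can only suspect this here, but at North Atlantic plankton recorder locations the bias can cancel or reverse regional warming despite latitude and month adjustment, probably through route changes.

I cannot recut my samples. Instead, I will take one gridded temperature product and fit month, centred latitude and year twice: to the visited cells and months, weighted like my counts, and to the whole region. If the year slopes and their intervals disagree, I will confine my bird trends to the waters visited and withhold any attribution to regional warming.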